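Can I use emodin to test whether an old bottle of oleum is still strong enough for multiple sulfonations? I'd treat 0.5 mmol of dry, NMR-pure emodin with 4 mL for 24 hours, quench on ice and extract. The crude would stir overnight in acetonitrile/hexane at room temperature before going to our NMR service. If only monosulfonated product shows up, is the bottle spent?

Wet or impure substrate would be most people's first concern, but yours is neither. Look instead at the night between workup and readout. A sample that hasn't been stabilised can go on reacting, so whatever it first contained gets undercounted. RNA from worms suffers similarly during a slow, warm digestion, probably because enzymes cut it before they are inactivated.

Your vulnerable molecules are the very polysulfonic acids that would vindicate the bottle, so you could discard good oleum. Once out of that reagent, di- and trisulfonated emodin revert entirely to one monosulfonic acid in about three hours under your conditions, presumably helped by leftover acid and water. Don't count on a stubborn disulfonated isomer remaining as evidence.

For your test, book the spectrometer for immediately after workup, and run a trusted bottle alongside with the same interval from quench to spectrum. Save the three-hour stir for afterwards, when it will turn both mixtures into one product for purification.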